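Can a correction plant a trend in the data? I've been reading that it can in RNA sequencing. Each sample's counts are scaled on the assumption that all genes track total reads. Many don't, so a steady gene can appear to decline as the total grows. The divisor's behaviour gets mistaken for the subject's.

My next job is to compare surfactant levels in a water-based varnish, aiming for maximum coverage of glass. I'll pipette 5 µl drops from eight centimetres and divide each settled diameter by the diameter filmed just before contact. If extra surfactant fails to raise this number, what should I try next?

I too would be assuming that my divisor tracks something faithfully, in this case liquid delivered. My footprint matches the gene count, and my filmed diameter the total. In leaf-spray work, pipetted droplets can be swollen by bubbles, more often with more surfactant, which lowers the ratio even when area grows. I can only suspect that of varnish, but I might abandon a good additive.

Before reformulating, I'll plot filmed diameter against concentration and look for bubbles in oversized drops. Sequencing needs a fitted correction for each gene, but I already know my input. I'll rank by directly measured wetted area at equal liquid volume, and normalise, if necessary, by the 2.12 mm diameter that 5 µl implies.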